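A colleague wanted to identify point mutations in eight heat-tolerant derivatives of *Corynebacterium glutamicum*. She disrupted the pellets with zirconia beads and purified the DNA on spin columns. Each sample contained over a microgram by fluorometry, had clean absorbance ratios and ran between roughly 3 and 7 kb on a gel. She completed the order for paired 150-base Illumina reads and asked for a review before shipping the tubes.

The samples are fit to send. Bead disruption becomes a problem in this species when the application needs long molecules, as in long-read assembly. In that case, Zymolyase, which contains protease besides glucanase, can be combined with mixed detergents and DTT to obtain about 20 kb. Her order, however, is for 150-base reads. Library preparation will cut the DNA to a few hundred bases, so starting at 3–7 kb costs her nothing. She should keep her extraction, submit all eight and call variants against the parent as usual.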